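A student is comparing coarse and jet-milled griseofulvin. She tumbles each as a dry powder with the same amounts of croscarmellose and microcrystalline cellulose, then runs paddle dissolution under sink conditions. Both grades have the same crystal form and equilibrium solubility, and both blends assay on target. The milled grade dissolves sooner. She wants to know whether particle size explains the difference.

Each point on her curves is accumulated drug that has diffused away from wetted surfaces:

dM/dt = (DA/h)(Cs − C).

Here D is diffusivity, A is wetted area, h is diffusion layer thickness, Cs is solubility and C is bulk concentration. Under sink conditions C is small, so with D and Cs equal, the rate follows A/h.

Could processing have changed the accessible area independently of particle size? That concern arises when a drug solution dries with microcrystalline cellulose. Release can then slow or accelerate, laboratories disagree on the direction, and high solubility with low crystallinity guarantees nothing. One would start by loading croscarmellose alone and adding cellulose after drying, then check that against a dry blend and the same composition dried together.

Her powders, however, were tumbled dry. No drug solution ever dried on the cellulose, so those extra preparations are unnecessary.

The ordinary calculation follows. Divide the milled grade's initial slope by the coarse grade's to estimate the gain in A/h. She can reasonably credit the smaller particles.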